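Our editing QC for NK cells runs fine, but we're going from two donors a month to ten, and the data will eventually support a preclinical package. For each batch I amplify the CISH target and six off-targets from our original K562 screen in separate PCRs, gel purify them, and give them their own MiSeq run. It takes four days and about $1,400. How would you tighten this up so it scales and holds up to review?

I would multiplex and batch the sequencing, but revisit the panel first. A K562 screen can miss sites edited in primary cells, so those six alone are unlikely to satisfy reviewers.

1. Repeat discovery with GUIDE-seq in NK cells, or CHANGE-seq on donor DNA if tag delivery is toxic. Add variant-aware prediction, starting with up to three mismatches.
2. Combine all experimental and predicted sites, even those negative in K562, in one panel, such as rhAmpSeq, replacing gels with beads. Expect dozens. Pool separate PCRs for any that multiplex poorly.
3. Using NK cells edited by your intended process, run five to ten donors together with unique dual indexes, matched unedited samples and a low frequency positive control.
4. Aim for at least 100 ng DNA and 50,000 reads per site, then establish detection limits with dilutions.
5. Add translocation and large deletion assays, since short amplicons miss both.

Before switching, compare both methods on archived batches and lock the SOP, pipeline and acceptance criteria.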